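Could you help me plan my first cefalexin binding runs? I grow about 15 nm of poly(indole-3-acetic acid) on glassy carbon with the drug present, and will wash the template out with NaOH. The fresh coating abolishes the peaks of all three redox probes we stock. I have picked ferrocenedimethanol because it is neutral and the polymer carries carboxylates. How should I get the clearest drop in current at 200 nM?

The drop arises when bound drug further obstructs a reaction that the emptied film already limits. Extraction thins and opens your coating, so ferrocenedimethanol, although blocked now, may then react freely and miss rebinding. Hexaammineruthenium shares that weakness. Start with 10 mM ferricyanide at pH 7.4, precisely because your film suppresses it. Check that its extracted peak, I₀, rises but stays clearly below bare. Incubate, read I, and compare (I₀ − I)/I₀ with a non-imprinted control. Evidence for this ranking is narrow, so confirm it by running ferrocenedimethanol on spare films.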